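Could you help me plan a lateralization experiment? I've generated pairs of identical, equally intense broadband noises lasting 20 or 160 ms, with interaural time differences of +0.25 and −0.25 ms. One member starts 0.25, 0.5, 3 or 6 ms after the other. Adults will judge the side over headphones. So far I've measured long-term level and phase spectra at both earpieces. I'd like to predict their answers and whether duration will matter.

Start by asking whether the level differences agree across your whole bandwidth. With delay D, interaural difference T and frequency f, the ear nearer the lead has gain 2|cos(πf(D+T))|, while the opposite ear has 2|cos(πf(D−T))|. Your shortest delay makes the second gain maximal everywhere, so expect lag responses there.

Your other delays produce alternating differences, so expect mainly lead responses. Reading only 500–750 Hz would get the 0.5 ms condition backward, since those frequencies favor the lag by roughly 8 dB or more.

Next, recover the timing bias that your phase spectra average away:

1. Pass each ear's mixture through gammatone filters from 0.2 to 1.5 kHz, and obtain Hilbert envelopes and phases.
2. Turn interaural phase into time by dividing by 2πf.
3. Standardize envelope slopes per ear and band, using the overlap, to get z.
4. Multiply the ears' weights, 1/(1+exp(−z)), and pool weighted histograms across bands and about 100 tokens.

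Look for a shift toward the lead. Since emphasizing rises is only a plausible model, also test listeners with independent noises. The extra lead preference with identical noises should be larger at 160 ms. Offer a two-image response, especially at 6 ms.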